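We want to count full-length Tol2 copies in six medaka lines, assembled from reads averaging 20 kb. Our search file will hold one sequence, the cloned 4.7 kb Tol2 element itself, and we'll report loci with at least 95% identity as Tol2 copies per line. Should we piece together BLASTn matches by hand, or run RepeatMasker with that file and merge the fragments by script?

Collapse of near-identical copies is the familiar concern, but your reads are long enough to span the element and its flanks. The other thing to examine is that every hit will be named after a reference. This misleads when the reference carries a mistaken classification, which all its matches then inherit. Zebrafish can be credited with thousands of Mutator copies in this way, through library entries that lack the corresponding transposase domain.

For that to happen, somebody's assignment has to stand between the sequence searched and the category reported. Your design has no such assignment. The query is the element that defines Tol2, and a full-length, nearly identical match is exactly what you mean by a copy.

Use RepeatMasker, which makes it easier to treat all six lines consistently. Supply your file as the custom library, merge fragments, apply your length and identity criteria, and report the counts.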